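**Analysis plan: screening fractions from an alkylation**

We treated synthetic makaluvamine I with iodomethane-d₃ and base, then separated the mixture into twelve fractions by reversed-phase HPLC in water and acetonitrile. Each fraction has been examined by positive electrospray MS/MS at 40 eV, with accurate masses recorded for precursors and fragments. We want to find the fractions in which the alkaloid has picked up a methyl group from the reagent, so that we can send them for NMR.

The usual screen looks for methyl radical loss, which can mislead because methyl-free pyrroloiminoquinones also shed •CH₃ and CH₄, apparently by core rearrangement. That ambiguity arises when the group being sought is ordinary CH₃. Our reagent delivers CD₃, which leaves as 18.0423 Da, and the undeuterated core cannot supply that loss.

We will therefore screen by neutral loss as usual. We will subtract each fragment mass from its precursor mass, flag differences within 0.01 Da of 18.0423, and submit those fractions for NMR to locate the group.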